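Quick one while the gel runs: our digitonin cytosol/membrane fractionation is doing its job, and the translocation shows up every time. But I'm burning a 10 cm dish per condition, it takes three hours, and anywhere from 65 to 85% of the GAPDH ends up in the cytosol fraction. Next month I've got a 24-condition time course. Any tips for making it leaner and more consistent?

I'd move to 12-well plates and extract the cells where they sit, assuming they're adherent. That removes harvesting and most spins, and should take under an hour. Your 65 to 85% GAPDH release is workable, and the spread probably reflects differences in digitonin per cell, timing and leftover liquid.

Seed evenly to reach 80 to 90% confluence. On ice, rinse with cold PBS, aspirate completely and add 120 to 150 µL of your digitonin buffer with protease inhibitors. Rock for ten minutes, then collect the cytosol. Rinse once gently and extract the remainder in the same volume of 1% Triton buffer or RIPA. Spin the cytosol at about 2,000 g for five minutes to remove stray cells, and clear the membrane extract at full speed. A well usually gives enough for several blots, but use 6-well plates if your protein is scarce. Polylysine helps if cells lift.

Do one pilot first, because the digitonin dose may shift with the format. Try 25, 50, 100 and 200 µg/mL, and choose the lowest that gives near-maximal GAPDH release while a soluble ER protein such as PDI stays behind. Sitting on that plateau is what makes it reproducible. Some GAPDH is bound, so don't chase 100%. Confirm the translocation in the same pilot, and aliquot enough of one digitonin batch for the whole study.

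For the time course, stagger the treatments so that they finish together, and handle one plate at a time with a repeating pipette in a fixed order. Put an untreated and a positive control well on each plate. Load equal proportions of the two fractions side by side, rather than equal protein, and report the membrane signal as a share of their sum.

If your cells won't stay attached, do the same extraction in a V-bottom 96-well plate with a fixed cell number and a multichannel pipette, spinning at 300 to 500 g between steps.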